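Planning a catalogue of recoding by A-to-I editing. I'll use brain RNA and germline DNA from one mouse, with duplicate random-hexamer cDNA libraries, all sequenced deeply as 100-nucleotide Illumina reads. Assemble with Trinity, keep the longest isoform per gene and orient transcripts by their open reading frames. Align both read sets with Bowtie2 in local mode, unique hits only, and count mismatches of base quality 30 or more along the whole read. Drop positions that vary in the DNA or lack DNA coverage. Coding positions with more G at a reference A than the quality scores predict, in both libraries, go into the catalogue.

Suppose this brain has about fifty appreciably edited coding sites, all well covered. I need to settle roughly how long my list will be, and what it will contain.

The weak point is counting along whole reads from random-hexamer libraries. Hexamers can anneal imperfectly, leaving primer-derived mismatches in roughly the first six bases. These have high quality scores, recur in both libraries and are absent from DNA, so they pass every filter. Local alignment clips the outermost mismatches and most splice overhangs, but often retains mismatches a few bases in.

Across millions of coding adenosines, even one false call per ten thousand swamps fifty sites. Expect roughly hundreds to thousands of entries, mostly artefacts, with the real sites among them. I'll ignore about ten bases at each read end, require support from varied read positions, and estimate the remaining background from other mismatch types.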